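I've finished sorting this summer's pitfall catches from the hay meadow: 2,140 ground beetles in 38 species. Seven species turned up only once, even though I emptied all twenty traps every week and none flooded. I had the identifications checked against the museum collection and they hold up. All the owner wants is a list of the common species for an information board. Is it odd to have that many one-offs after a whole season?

No, that's perfectly normal. For 2,140 beetles in 38 species, a standard logseries predicts six or seven singletons. Some will be scarce residents or poor at falling into traps, and others strays from neighbouring habitats. More trapping usually just brings new one-offs, and they don't affect your list.

For the board, I'd do the following:

- Pick the six to eight most numerous species, favouring those found across many traps and weeks.
- Call them "most often found", since pitfalls favour large, active beetles.
- Give each a photograph, its length and a common name where there is one.

"A single summer's survey found 38 species of ground beetle here" would make a good opening line. Your county recorder would probably welcome the full list, singletons included.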